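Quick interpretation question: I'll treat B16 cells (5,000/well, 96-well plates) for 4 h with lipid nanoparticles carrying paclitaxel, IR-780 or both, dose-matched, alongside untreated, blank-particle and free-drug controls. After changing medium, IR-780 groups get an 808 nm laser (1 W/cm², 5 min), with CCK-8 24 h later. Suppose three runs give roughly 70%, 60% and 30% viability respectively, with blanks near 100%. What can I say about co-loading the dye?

Following the dye first, some enters cells during the four hours and the rest leaves with the medium. The laser therefore acts on cell-associated IR-780, generating local heat and reactive oxygen species while bleaching it. Retained paclitaxel keeps acting overnight.

The light could also go elsewhere, which matters because only the dye groups receive it. Each well gets roughly 0.3 W, but 100 µL of medium absorbs under 1% at 808 nm. That gives roughly 1–2 °C of warming before heat losses, against the sustained rise of 6 °C or more needed for injury. B16 melanin also absorbs, but a sparse, ordinarily pigmented monolayer captures little. To explain the fall from 70% to 30%, light would have to remove over half the remaining signal, which is unlikely unless your cells are very dark. Laser-only and paclitaxel-plus-laser wells would document this cheaply.

At the readout, surviving cells reduce WST-8 to a soluble formazan measured at 450 nm. Could leftover dye or melanin distort that? IR-780 absorbs weakly there, most has been removed, and the pigment contribution should be small beside a 30–40 point difference. The number does combine death, arrest and reduced metabolism, so call it viability.

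Your straightforward reading holds: co-loaded particles with irradiation reduce viability more than either single-agent treatment at matched doses, and the carrier is essentially nontoxic. Independent action predicts 0.70 × 0.60, or 42%, so 30% suggests some extra benefit, although establishing synergy needs a dose series. The gain belongs to dye plus light, and showing that sharing one particle matters would require comparison with a mixture of the two singly loaded particles.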